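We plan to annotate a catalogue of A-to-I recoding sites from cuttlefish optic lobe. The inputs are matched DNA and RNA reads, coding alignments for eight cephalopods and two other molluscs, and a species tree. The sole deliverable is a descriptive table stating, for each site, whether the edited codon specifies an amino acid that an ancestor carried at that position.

We will sort the sites by ancestry. That sorting misleads when edits that restore an old amino acid are declared compensatory and dropped from a count of adaptation, since an ancestral G establishes only that G was once tolerated. A question about benefit would require keeping those sites and examining substitution to G. Labs disagree on that comparison, so we would also need to check it under different species sets and ancestral editing rules.

Our table, however, records only the history of each position, and ancestral reconstruction answers that directly.

We will confirm each genomic A from the DNA reads and translate the codon with A and with G. We will then reconstruct the amino acid at each node leading to cuttlefish, recording its support. A site will be labelled restorative if its edited residue matches a well-supported ancestral state, nonrestorative if it clearly matches none, and unresolved otherwise. We will release those three classes with their support values and run no substitution test.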